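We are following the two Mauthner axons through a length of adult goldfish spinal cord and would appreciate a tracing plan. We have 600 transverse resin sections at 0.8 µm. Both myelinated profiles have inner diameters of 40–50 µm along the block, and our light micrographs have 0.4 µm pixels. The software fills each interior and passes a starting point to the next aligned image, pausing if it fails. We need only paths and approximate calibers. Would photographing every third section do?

Yes, go ahead with every third section. Skipping backfires when axons are under about 4 µm and their interiors span few pixels. A little wandering or misalignment then puts the starting point outside the axon, and failures become frequent enough to outweigh the reduction in images. Your profiles are at least 100 pixels across, so those small displacements will leave a central point well inside.

1. Photograph sections 1, 4, 7 and so on, giving 200 images at 2.4 µm spacing. If one is folded or torn, use its neighbor and record the true depth.
2. Keep your present magnification, which comfortably exceeds the target of roughly ten pixels across an axon. Leave the images in grayscale, because binarizing can break the myelin outline and let a fill escape.
3. Align the series and place a starting point near the center of each axon.
4. Run the first short stretch as a routine check of the settings. Estimate the corrections for the job as 2 axons × 200 images × the observed stops per axon per image. If stops are frequent, examine the alignment and section quality at those places.
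5. Propagate both axons through the remaining images, correcting any stops as they occur.
6. Take each path from the centers of the filled profiles, and calculate inner diameter as d = 2√(area/π). Enter 2.4 µm as the image spacing so that lengths come out correctly.
7. Review the overlays for errors that caused no pause. Look for jumps in position, abrupt area changes as a percentage of that axon's mean, and fills in pale spaces outside the sheath.

This should provide the paths and calibers you need with a third of the photography.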